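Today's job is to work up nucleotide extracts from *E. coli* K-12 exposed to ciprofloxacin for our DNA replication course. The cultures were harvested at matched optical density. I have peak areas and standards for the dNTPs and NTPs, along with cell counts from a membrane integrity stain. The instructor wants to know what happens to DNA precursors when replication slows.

Most people would first compare dNTPs per optical density, but dead, emptied cells still scatter light and can fake depletion. Ciprofloxacin targets topoisomerases, so with ribonucleotide reductase still working, I expect unused dNTPs to build up, perhaps the pyrimidines. Reports disagree, so I need to check all four.

I will start with summed NTPs per intact cell. If those hold steady, I will compare dNTP/ΣNTP between treated and control cultures. If they shift, I will compare dNTPs per intact cell, because a growing denominator could also look like a shortage.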